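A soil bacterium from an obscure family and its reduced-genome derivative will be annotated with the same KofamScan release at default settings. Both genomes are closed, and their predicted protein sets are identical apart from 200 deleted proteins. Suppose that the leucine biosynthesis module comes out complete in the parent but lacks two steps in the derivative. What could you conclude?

Model answer: Absence is being inferred from failure to reach a score. That can mislead when a true homolog has diverged from the sequences behind the profile, which is why obscure families often appear to lack enzymes they possess.

For divergence to explain this difference, however, the retained proteins would have to differ between strains. They are identical, so any that passed in the parent must pass in the derivative. Nor does the parent's module rest on thresholdless profiles. MicrobeAnnotator v2.05 accepts any hit to those, but KofamScan skips them by default.

The ordinary reading therefore holds without rescoring. The genes assigned to those two steps in the parent are among those deleted.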